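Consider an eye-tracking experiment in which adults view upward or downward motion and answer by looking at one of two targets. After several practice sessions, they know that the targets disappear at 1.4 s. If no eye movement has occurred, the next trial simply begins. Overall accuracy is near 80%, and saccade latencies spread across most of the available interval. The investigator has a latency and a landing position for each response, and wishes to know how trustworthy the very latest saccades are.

Predict an early peak in accuracy followed by a gradual descent to about chance at 1.4 s, with very few unanswered trials. A familiar time limit can lower the evidence observers require as time passes, even when overrunning is free. The final saccades then rest on almost no net evidence, however clear the motion. Merely cutting off a fixed-bound diffusion model at 1.4 s misses this change and predicts a plateau well above chance.

To estimate the endpoint, regress each observer's trial outcomes on latency t:

logit(p) = b0 + b1·min(t − a, 0) + b2·max(t − a, 0).

Require b1 ≥ 0, and select a from a grid by minimizing squared error. Report the group mean and confidence interval at t = 1.4. The slowest latency bin would overstate this value because it includes earlier saccades.

Support comes from practised adults judging motion and is mixed across laboratories. Verify that omissions really are rare, since drift variability also produces a decline. Then check that the same regression does not falsely reach chance on simulated fixed-bound data.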